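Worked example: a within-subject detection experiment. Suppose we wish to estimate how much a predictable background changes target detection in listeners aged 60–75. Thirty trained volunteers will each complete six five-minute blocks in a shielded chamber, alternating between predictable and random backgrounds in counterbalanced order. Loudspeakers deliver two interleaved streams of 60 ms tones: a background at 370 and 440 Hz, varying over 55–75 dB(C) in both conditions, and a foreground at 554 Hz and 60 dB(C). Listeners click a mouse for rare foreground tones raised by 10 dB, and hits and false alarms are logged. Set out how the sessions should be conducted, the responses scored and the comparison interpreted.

Streaming tasks were largely developed with young listeners and assume that the tones are audible and their pitches distinct. Your older volunteers should meet both conditions. Age-related loss mainly affects high frequencies, whereas your tones lie at 370–554 Hz, where thresholds would need to be around 40 dB HL or worse to threaten audibility. That is uncommon and easily screened out. The four-semitone gap is readily discriminable, and each listener's hearing is the same in both conditions.

Detection scoring also assumes discrete trials, which a continuous stream lacks. Defining false-alarm opportunities will shift absolute d′, but a common rule should have little effect on the paired difference. Helpfully, the 70 dB target falls within the background's range, so simply clicking at loud sounds won't work.

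Run the experiment as planned. Take audiograms, calibrate each frequency at a fixed head position, and ramp the tones to avoid clicks. Practise with the foreground alone, then with both backgrounds, until performance is stable and away from floor and ceiling. Give three blocks per condition with rests, starting half the listeners on each. Match tone proportions, level distributions and target counts, and space targets unpredictably, several seconds apart.

Count the first click within a preset window, say 0.15–1.2 seconds after a target, as a hit. Divide the target-free time into windows of equal length and count those containing clicks as false alarms. Pool blocks within each condition, add 0.5 to each response count and 1 to each total, and calculate d′ as z(hit rate) minus z(false-alarm rate).

Report the mean predictable-minus-random difference with its paired confidence interval, alongside both rates and the response criterion. A positive difference means predictability improves detection in these listeners, consistent with easier segregation or suppression of the background. A narrow interval around zero means little benefit with these stimuli. Claims about ageing itself would need a younger group.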